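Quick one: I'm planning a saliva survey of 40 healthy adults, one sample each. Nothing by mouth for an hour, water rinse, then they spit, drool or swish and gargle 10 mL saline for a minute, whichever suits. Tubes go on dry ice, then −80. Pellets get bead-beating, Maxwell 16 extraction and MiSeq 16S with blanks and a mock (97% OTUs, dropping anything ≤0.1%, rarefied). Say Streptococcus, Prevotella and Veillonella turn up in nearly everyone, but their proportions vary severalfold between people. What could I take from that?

Saliva pools bacteria continually shed from the tongue, cheeks, teeth and throat, and 16S sequencing reports their relative proportions. Letting people choose how to collect could shift the contribution of each surface a little, but spit, drool and rinse all recover largely the same pool, and pelleting removes the extra saline. To explain your result, technique would have to move the dominant genera severalfold, and I'd expect its effect to be small beside the differences between people.

So you could take it at face value: Streptococcus, Prevotella and Veillonella form a shared core in these healthy adults, and the balance among them varies widely. That fits normal oral ecology. They should sit far above your 0.1% cutoff, and the blanks and mock cover contamination and major processing bias.

Report each genus's prevalence, median relative abundance and range. These are proportions at a single visit, so describe them as a snapshot of community composition across your 40 donors.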